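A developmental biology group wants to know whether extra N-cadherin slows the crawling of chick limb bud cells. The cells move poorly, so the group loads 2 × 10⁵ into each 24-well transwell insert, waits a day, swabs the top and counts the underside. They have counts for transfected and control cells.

A hasty reading would mistake retention for slowness. Roughly, count = cells seeded × fraction free of neighbors × crossing probability. Only the last factor reflects motility. Crowding and time let stickier cells aggregate, shrinking the middle factor and possibly reversing the ranking. To keep that factor near one, seed about 2 × 10⁴ per insert, even with poor movers, and fix once migration is countable, while both groups remain mostly single. Evidence for reversal is limited, so run 2 × 10⁵ alongside for the same duration. If the transfected-to-control ratios differ, report both and favor the sparse one for individual motility.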